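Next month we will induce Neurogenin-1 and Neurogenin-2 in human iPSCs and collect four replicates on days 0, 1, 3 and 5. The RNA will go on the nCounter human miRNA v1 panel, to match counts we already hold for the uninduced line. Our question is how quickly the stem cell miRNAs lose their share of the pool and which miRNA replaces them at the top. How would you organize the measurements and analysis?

Build miR-124 qPCR into the experiment now. The v1 panel can fail to detect it even when qPCR puts it at well over half of the miRNA in induced neurons. You would then rank the wrong species first and overstate the remaining stem cell share severalfold. Validating only the strongest hits would never reveal this.

1. Before harvesting, list the miRNAs you expect in stem cells and neurons. Set aside RNA from all sixteen samples.

2. When the data arrive, check that list against the probes and unfiltered counts. Add any expected species that is missing or near background to your qPCR set.

3. Include at least two anchors, miRNAs you can quantify on both platforms. Try miR-302a, which falls, and miR-96, which rises. Their changing levels are acceptable provided each is well above background wherever you use it. Add miR-9 and miR-103 as agreement checks.

4. Normalize the panel to its positive controls and run qPCR on the reserved RNA. Verify that detected miRNAs give similar fold changes on both, using ΔΔCq against 5S rRNA.

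5. Within each replicate and day, calculate miR-124 counts = anchor counts × 2^(anchor Cq − miR-124 Cq) for each anchor, and take the mean.

6. Replace the failed reading with that mean, then redo every total, share and rank. Label it as qPCR-derived in each figure. Skip the replacement if your panel tracks miR-124 properly or qPCR finds little of it.

Show the spread between anchors and confirm that the leader is the same with either one. The percentages will be approximate, because even matching fold changes do not guarantee equal reverse transcription, doubling per cycle or representative anchor probes. Calibrate with synthetic RNA standards if you need exact values. The evidence for this gap is slim and its cause unresolved, so consider giving one lane to synthetic miR-124 as a direct test.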